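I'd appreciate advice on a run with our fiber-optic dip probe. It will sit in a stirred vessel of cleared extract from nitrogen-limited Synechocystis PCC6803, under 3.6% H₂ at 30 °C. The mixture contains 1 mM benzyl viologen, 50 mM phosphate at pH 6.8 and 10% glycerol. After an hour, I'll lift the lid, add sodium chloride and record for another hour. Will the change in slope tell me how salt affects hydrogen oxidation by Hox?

As planned, you would have no slope left to change. Net viologen reduction in this extract ceases after roughly 30 minutes even under anoxic conditions, well before your addition. I would run it this way.

1. Exchange the extract into anoxic assay buffer on a desalting column, budgeting for about fivefold dilution.

2. Include 2.5 mM reduced glutathione in the vessel. Combined with desalting, this gives around double the top rate and more than two hours of reaction. Check the bottle, because oxidized glutathione lowers the rate.

3. Make the salt stock anoxic, and inject it through a septum or add it inside an anaerobic chamber. Mere seconds in air take away about 90% of the extract's initial rate, with or without glutathione, and recovery is slow and incomplete. An air leak could pass for strong salt inhibition.

4. Give a parallel vessel the same volume of anoxic buffer, since a sustained rate need not be constant. Subtract matched hydrogen-free blanks.

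Attribute to salt only the change in slope beyond that in the buffer control.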